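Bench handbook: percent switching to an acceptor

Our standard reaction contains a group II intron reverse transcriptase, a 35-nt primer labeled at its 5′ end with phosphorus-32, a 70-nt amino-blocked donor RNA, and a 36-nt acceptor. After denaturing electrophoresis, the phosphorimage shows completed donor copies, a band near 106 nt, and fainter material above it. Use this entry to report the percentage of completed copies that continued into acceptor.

1. Excise and sequence every longer region, including the 106-nt band. Correct length does not prove acceptor content, because the enzyme can enter another blocked donor internally or at its end. Free primer starting at the donor's end could also give about 105 nt. Amplify without relying on acceptor sequence, or these products will be missed.
2. Score about 100 independent reads per region, for precision within roughly ten percentage points. Record c, the fraction starting with a properly primed, complete donor copy, and a, the fraction of all reads where that copy continues into acceptor.
3. Measure each region's intensity, I, and the completed, unswitched signal, U, including non-templated additions. Skip length corrections, since each molecule has one label.
4. Report 100 × Σ(I × a) / [U + Σ(I × c)], which credits only acceptor-containing signal. State whether acceptor following a second donor copy counts.
5. Compare the inferred donor-derived signal with a no-acceptor lane, because this weighting is unvalidated and amplification can skew it. Expect only rough agreement, as the templates compete.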